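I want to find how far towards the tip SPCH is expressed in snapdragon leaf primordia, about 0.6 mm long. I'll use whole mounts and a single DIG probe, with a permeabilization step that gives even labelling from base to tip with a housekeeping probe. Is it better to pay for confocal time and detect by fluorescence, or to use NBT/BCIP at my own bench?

Best answer: Most people would ask whether probe reaches the tip, but your even housekeeping signal covers that.

The harder issue is that you want the outermost member of a population. Stragglers are easier to overlook than a crowd, and losing them makes any range look smaller.

In leaf primordia, NBT/BCIP can leave scattered SPCH cells beyond the basal zone undetected, probably a matter of sensitivity. Expression then seems to end early, and to overlap less with MUTE than it does. The evidence is narrow, so in snapdragon this is only a suspicion, but it bears on the very thing you're measuring.

Pay for the confocal, and amplify with tyramide. Quench endogenous peroxidase, block, and use mouse anti-DIG, a peroxidase-conjugated secondary and Alexa Fluor 488 tyramide, keeping the sense control blank. Give the tissue two days in ClearSee with 1% Calcofluor White, then image right to the tip. Stain some matched primordia with NBT/BCIP too. If it is missing cells, fluorescence should show dotted epidermal cells beyond the purple, and those should set your boundary.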